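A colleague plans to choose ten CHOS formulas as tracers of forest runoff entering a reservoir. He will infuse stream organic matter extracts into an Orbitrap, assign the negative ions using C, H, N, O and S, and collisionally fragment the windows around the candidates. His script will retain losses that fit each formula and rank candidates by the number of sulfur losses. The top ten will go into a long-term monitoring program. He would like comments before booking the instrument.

The script uses each formula to select the evidence for that same formula, so a doubtful tracer could rank well. In this kind of material, some CHOS precursors match losses containing P, Cl or F, and he would never see them. Support for this is still scant, and hidden ions, misassignment and coincidence all remain possible causes.

He should move the filter to the end. After recalibrating on H₂O and CO₂ losses, with unassigned peaks retained, he should compare all precursor-product differences in each window against thousands of negative-mode reference losses covering those elements, at ±0.0002 Da. He can then check each candidate's matches against its formula, beginning with abundant, well-fragmented ones, and verify that barely fragmenting precursors attract few matches.

For repeated conflicts, wider element limits and higher resolution are worth a try, but any new element needs independent confirmation.

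I would approve the plan with that change. He should choose tracers whose matches agree, regard poorly matched candidates as untested, and hold back repeatedly contradicted formulas as uncertain.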